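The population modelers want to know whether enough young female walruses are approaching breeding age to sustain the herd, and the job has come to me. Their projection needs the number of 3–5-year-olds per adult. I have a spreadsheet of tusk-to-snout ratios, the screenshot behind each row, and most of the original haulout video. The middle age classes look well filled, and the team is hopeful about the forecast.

I cannot call this strong recruitment yet. Each row rests on one screenshot, and a convincing view can conceal tilt. Apparent tusk length is true length times the cosine of that tilt, so at 25 degrees a width ratio of 0.68 becomes 0.62. An adult then leaves my denominator and joins my numerator, inflating the forecast's input both ways.

First, I will confirm that animals were drawn randomly across the herd, since dependent young gather near the water.

Next comes the work that matters most. I will search about 40 seconds either side of every screenshot, even the good ones, and remeasure where the tusk is most nearly perpendicular to the camera's view.

For frontal views, I will divide tusk length by snout width. The female classes of 2, 3, 4–5, 6–9, 10–15 and over 15 years begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27. For side views, I will use snout depth, with cutoffs of 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Calves and yearlings go by body size. I will place unmeasurable animals in 0–2, 3–5 or 6+ by eye where I can, because omitting them shortchanges the youngest.

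On a subsample, I will compare screenshot and best-frame scores, report each initial class's proportion changed and mean signed change with a bootstrap interval, and pool classes that prove unstable. Then I will recalculate 3–5-year-olds per adult.

Rows without video get broad classes and a warning that they probably skew young. Pooling steadies most assignments, but perhaps a quarter to a third of apparent 3–5-year-olds could still be adults. That estimate is too shaky to use as a correction, so I will supply the ratio with and without those rows. The modelers also need to know that 4–5- and 6–9-year-olds naturally overlap considerably, whichever frame I choose.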